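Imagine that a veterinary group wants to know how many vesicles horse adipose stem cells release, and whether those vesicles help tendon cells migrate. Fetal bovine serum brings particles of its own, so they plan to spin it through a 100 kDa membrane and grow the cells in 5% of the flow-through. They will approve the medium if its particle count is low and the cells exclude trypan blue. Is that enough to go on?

A medium can pass both tests and still hold the cells back. That membrane removes nearly nine tenths of the serum protein. Human adipose stem cells grow poorly on the remainder, probably for want of growth factors, and give a smaller particle harvest. Trypan blue tells you only that cells are alive.

Polyethylene glycol, or PEG, clears particles about equally well, spares some four times as much protein and keeps the human cells growing. You add 25 mL of 50% w/v PEG 6000 per 100 mL of serum, hold it overnight at 4°C, and spin for 30 minutes at 1,500 × g. Sterile-filter the supernatant and use it at 5%, equivalent to 4% original serum.

To see whether horse cells follow suit, count them in untreated, filtered and PEG-treated serum over the real collection period. Read particles against cell-free blanks, and try PEG alone on the tendon cells. Our group should adopt PEG if growth holds and that control is inert, and otherwise ultracentrifuge 25% serum at 120,000 × g for 18 hours.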